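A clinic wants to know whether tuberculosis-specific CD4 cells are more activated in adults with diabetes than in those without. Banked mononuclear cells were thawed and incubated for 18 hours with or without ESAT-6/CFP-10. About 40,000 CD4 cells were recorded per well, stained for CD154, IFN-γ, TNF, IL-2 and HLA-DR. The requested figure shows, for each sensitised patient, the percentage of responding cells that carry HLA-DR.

The HLA-DR percentage describes whichever cells enter its denominator, so start with where those cells come from.

An unstimulated well contains marker-positive cells at a background frequency b. A stimulated well contains b + a + s, where a is non-specific activation caused by stimulation and s is the specific response. Subtraction therefore yields a + s plus counting error.

With N cells per well and no response, the 95% error on that difference is about ±1.96 × √[2b(1 − b)/N]. Suppose CD154 background is 0.6%. At N = 40,000, the error is ±0.11 percentage points, enough to swamp a modest response. For a cytokine background of 0.01%, it is roughly ±0.014. Also, chance alone puts about half of non-responders above zero on a high-background marker, and a adds more. Their HLA-DR values would describe irrelevant cells.

The procedure follows from these terms.

1. Keep b and a small, which matters most. Inspect every marker's unstimulated frequency, and define responding cells by IFN-γ, TNF or IL-2. Tabulate CD154-only cells separately.
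2. Account for counting error. Compare positive and total counts between each patient's wells with the Bayesian mixture model MIMOSA, or with one-sided Fisher's exact tests and Benjamini–Hochberg adjustment. Require a false discovery rate no greater than 0.01.
3. Require a stimulated frequency of at least 3b as well. Baseline background then supplies at most about a third of the gated cells.
4. Compare HLA-DR only among patients passing both conditions, because that percentage is never background-corrected. State that weak responders are lost.

The algebra cannot tell whether CD154-only cells belong to a or s. Evidence that they mislead is limited and varies among laboratories. Check by running local donors with negative and positive interferon-gamma release assays through the same protocol, ideally including samples spanning conversion, and confirming that your readout separates them.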